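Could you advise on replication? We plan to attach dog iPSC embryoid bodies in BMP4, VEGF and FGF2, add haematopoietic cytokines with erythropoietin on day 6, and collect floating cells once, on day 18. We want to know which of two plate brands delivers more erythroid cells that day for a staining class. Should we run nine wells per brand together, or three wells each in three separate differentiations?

A single late collection always makes me ask what could have come and gone beforehand. Boxes of larval feed, for instance, can match in temperature at harvest although one overheated days earlier. That only misleads you if your conclusion concerns the earlier period.

It would matter if you wanted CD34+CD45+ progenitors, which in this protocol appear around days 6–7 and can vanish by day 9. Yours may well do so. But you want the erythroid cells available on day 18, and you will count those directly. Any earlier difference that matters is already included.

Keep day 18, with no earlier samples. Run three separate differentiations with both brands in each, average the three wells per brand, and compare viable erythroid yields within each run.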